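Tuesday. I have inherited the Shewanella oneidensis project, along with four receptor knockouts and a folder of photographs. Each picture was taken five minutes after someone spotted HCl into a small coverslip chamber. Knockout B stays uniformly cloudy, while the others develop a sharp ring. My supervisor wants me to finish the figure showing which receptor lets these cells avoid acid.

I wonder where that acid went. If it soured the entire chamber, B might navigate fine and merely behave differently at low pH. My instinct is to complement, add salt and buffer the response away, but all three could pass either way.

I'll measure the mixed pH, then use a microneedle leaking 50 mM HCl at around 0.4 picoliters per minute, keeping the background steady. I'll film just before insertion and for thirty seconds afterward, alongside wild type. I also need double knockouts, since overlapping receptors could hide each other. Whichever deletions stop swimmers from retreating will determine my figure.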